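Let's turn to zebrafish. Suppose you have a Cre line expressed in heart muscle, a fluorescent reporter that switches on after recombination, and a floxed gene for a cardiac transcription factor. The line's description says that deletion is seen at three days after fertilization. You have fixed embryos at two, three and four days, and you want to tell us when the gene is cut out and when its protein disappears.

Ask what "seen at three days" establishes. It is an upper bound, set by the stages examined and the assay's sensitivity. Mouse geneticists meet this with AMH-Cre, usually cited at embryonic day 14–15, which can label essentially all Sertoli cells by day 12.5, with protein loss about a day later. Labs get mixed results even with that line, and its numbers won't transfer to fish, so check your own stock.

Stain your two-day embryos first. If the heart muscle is fully labeled, go earlier, toward the time the promoter first turns on, until you find an unlabeled stage. Identify the muscle with a marker that doesn't depend on your gene, and include Cre and reporter fish with normal target alleles.

Now count two things in each embryo: the fraction of muscle cells that fluoresce, and the fraction of fluorescent cells lacking the protein. Existing RNA and protein outlast excision, so confirm the cut by PCR on sorted cells. Give each event its own interval. Without an unlabeled stage, all you can say is "by then."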